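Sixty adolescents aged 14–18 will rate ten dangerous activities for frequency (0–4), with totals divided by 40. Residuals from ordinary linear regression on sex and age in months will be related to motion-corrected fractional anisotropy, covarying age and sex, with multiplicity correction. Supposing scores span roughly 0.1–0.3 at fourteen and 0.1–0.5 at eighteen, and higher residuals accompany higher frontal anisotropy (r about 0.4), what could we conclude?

We could conclude that adolescents who report more dangerous activity than is typical for their age and sex tend to have higher frontal fractional anisotropy. With sixty participants, a correlation of 0.4 has a rough 95% interval of 0.15 to 0.6, so its strength is loosely determined. If it comes from voxels selected for significance, it will probably be an overestimate.

The range of scores doubles between fourteen and eighteen, and regression removes the trend in the mean without equalizing that spread. Older participants will therefore supply more of the large residuals and carry somewhat more weight. For ordinary maturation to create the association, however, the residuals would have to rise with age on average. They instead widen in both directions, and age is also covaried in the imaging model. Unequal spread of this size may modestly affect precision, but it does not itself generate a positive correlation. Dividing totals by 40 only changes the units.

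Because each person is measured once, the result cannot tell us whether white matter differences precede the behaviour, follow it or share a cause with it. Anisotropy also reflects fibre arrangement and packing as well as myelin, so it is not a direct measure of maturity. Provided the result survives the planned correction, we will report a moderate positive association between self-reported dangerous activity and frontal anisotropy, adjusted for age and sex.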